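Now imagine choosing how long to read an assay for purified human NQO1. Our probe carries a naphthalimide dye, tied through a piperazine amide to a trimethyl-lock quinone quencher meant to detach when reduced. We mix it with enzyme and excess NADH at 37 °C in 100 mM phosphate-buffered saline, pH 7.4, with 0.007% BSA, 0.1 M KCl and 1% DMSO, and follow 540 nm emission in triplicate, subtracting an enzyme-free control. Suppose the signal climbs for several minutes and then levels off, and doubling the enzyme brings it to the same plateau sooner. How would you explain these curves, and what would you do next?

We are watching NQO1 convert a fixed supply of probe until essentially none is left. The amount of enzyme sets how quickly we reach the plateau, and the amount of probe sets its height. We should therefore use the early part of the curve to measure activity and the plateau to measure the full fluorescence response.

NQO1 uses NADH to reduce the quinone to a hydroquinone, which cyclizes to a lactone and releases the fluorescent dye. Each probe molecule can do this only once, so with NADH in excess the signal slows as the probe runs out. If the curve had flattened because the enzyme was losing activity, doubling the enzyme would have raised the plateau.

Could thiols, reactive oxygen or nitrogen species, or stray ions be switching the probe on instead? They would have to be present in meaningful amounts, and this defined mixture contains no added glutathione, oxidants or transition metals. The BSA contributes at most about 1 μM thiol. Any reaction with it, the salts or NADH itself also occurs in the enzyme-free control that we subtract. The remaining signal speeds up with added enzyme, so we can attribute it to NQO1.

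Next we choose the reading time for our purpose. For an endpoint or a fold enhancement, we read shortly after the lowest enzyme concentration has levelled off. For activity, we read every few seconds from mixing and fit the early linear stretch, covering roughly the first 10% of conversion, after any brief lag for cyclization. If that stretch is too short to capture, we dilute the enzyme until it lasts a minute or two and the slope is proportional to enzyme concentration. We can then convert the slopes to molar rates with a free-dye standard and vary the probe concentration to obtain apparent Km and kcat values.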